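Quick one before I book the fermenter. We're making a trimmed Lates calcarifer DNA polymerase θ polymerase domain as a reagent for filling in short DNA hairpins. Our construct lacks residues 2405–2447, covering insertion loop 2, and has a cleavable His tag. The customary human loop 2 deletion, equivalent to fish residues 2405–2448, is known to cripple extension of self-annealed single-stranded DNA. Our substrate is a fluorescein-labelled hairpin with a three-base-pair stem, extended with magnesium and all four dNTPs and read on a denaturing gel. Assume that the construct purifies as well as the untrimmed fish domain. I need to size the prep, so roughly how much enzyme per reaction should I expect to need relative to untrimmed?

The tempting move is to carry the human result across and budget for a badly weakened enzyme. A three-base-pair stem is just the sort of marginal primer that polymerase θ must grip tightly, so the comparison is relevant. But the deletions differ at one end: the customary one removes the equivalent of fish residue 2448, and we keep it.

Could a single residue matter beside the 43 we are removing? It could at this boundary. The insertion is largely flexible and poorly conserved, whereas its far end rejoins the conserved polymerase core. Polymerase θ holds short primers through basic residues that contact their phosphate backbone, and by the stated equivalence, 2448 appears to correspond to one of these, the arginine at human position 2315. That assignment is our inference, but it changes how we read the human defect. The customary deletion would remove both the loop and a primer contact, so its failure cannot be attributed to the loop alone. Losing a direct contact is the more economical explanation for trouble with a barely paired primer, and our construct should preserve it.

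We could still strain the junction and misposition that residue, or lose some help from the loop itself. However, the ends of an insertion generally lie close together, and equal purification argues against gross misfolding, although it cannot prove equal activity. Neither possibility gives us grounds to budget for a tenfold penalty.

The remaining details should affect both proteins similarly. The tag is cleavable, magnesium with all four dNTPs supports ordinary templated extension, and the fluorescein label and denaturing gel are common to the comparison. The short stem will fray, but it does so for the untrimmed enzyme too.

Book the fermenter for about the same amount of enzyme per reaction as untrimmed, on a molar basis, with no extra scale-up for the deletion. We can be moderately confident that the requirement will fall within about twofold, since that forecast rests on retained residue 2448 preserving the primer grip.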